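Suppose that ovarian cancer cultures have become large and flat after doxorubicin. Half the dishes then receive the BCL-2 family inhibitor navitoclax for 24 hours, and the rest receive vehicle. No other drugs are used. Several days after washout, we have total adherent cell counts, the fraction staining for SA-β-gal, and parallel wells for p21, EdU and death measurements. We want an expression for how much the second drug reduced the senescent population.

Start with how a blue cell arises. Let a dish contain N cells, of which S are senescent. Each senescent cell has a probability q of containing enough active lysosomal β-galactosidase to stain. If background staining is small, the blue fraction is

f = qS/N.

The number of blue cells is therefore B = fN = qS. Writing d for drug and v for vehicle gives

Bd/Bv = (qd/qv) × (Sd/Sv).

Blue counts thus measure the change in senescent cells whenever q is about equal in the two arms.

That equality can fail after bafilomycin A1, and plausibly after other lysosomal inhibitors. A one-day bafilomycin exposure can leave q near zero a week later, so the stain must then be replaced by DNA content, size and arrest markers. Here the only added drug is navitoclax, which promotes apoptosis by blocking survival proteins. Neither arm received a lysosomal inhibitor, so we make the ordinary assumption that q cancels:

Reduction = 1 − (fd × Nd)/(fv × Nv).

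The procedure follows from this expression.

1. Use subconfluent dishes stained together at pH 6.0 for the same time, and confirm that untreated cells show little blue.
2. Obtain f by scoring a few hundred cells per dish without knowing the treatment.
3. Multiply f by N from the same condition. This matters most, because growth or death of nonsenescent cells changes f even when S is constant.
4. Calculate the reduction within each independent experiment, then report its mean and spread.
5. Confirm, as in any senescence assay, that the number of enlarged, p21-positive, EdU-negative cells moves in the same direction.
6. Check the death measurements before attributing the reduction to killing.

With these routine controls, a fall in blue cells per dish can be read as a fall in senescent cells.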